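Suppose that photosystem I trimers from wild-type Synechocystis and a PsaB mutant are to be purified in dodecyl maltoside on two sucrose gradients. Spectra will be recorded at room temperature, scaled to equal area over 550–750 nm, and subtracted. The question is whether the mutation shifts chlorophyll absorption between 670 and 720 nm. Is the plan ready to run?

Unequal concentrations are the obvious worry, but scaling by area removes them.

Less obviously, the plan treats everything collected with a structure as part of it, which inflates the contents whenever something clings outside. Culturing whole lymph nodes overstates bacterial entry in this way, because bacteria lodged in the capsule grow too. Here the hanger-on would be loose carotenoid, which can survive two gradients in unequal amounts and imitate a mutation effect at 350–520 nm.

To mislead, however, it must absorb at wavelengths that enter the answer. These samples may well carry unequal amounts, but carotenoid contributes essentially nothing at 670–720 nm, and negligibly to the area used for scaling. Run the plan as written. Measure the second-gradient bands against matched blanks, at an absorbance near 0.8 at 680 nm, then scale, subtract wild type from mutant, and read the red difference.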